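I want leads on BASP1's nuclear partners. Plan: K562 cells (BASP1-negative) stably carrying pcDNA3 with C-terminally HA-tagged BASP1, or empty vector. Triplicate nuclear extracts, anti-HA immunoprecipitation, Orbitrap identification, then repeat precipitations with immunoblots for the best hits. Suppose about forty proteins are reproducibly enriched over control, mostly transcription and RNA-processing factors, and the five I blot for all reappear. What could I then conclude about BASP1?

The empty-vector cells go through the same extraction, antibody and beads, so proteins that simply stick to the resin or cross-react with anti-HA should appear in both arms. Reproducible enrichment therefore points to recovery that depends on tagged BASP1. Finding all five again in fresh precipitations, by a different detection method, supports the top of the list, although it does not individually confirm the rest.

Transcription and RNA-processing factors often travel in large complexes, so some may come down through another protein or a shared piece of nucleic acid. That would matter for a claim of direct binding, but the aim here is to find leads, and an indirect partner can still identify the complex that BASP1 joins.

I could conclude that tagged BASP1 associates, directly or indirectly, with a reproducible set of proteins in K562 nuclear extracts. That gives about forty candidate partners, five confirmed by co-immunoprecipitation, and makes transcription and RNA processing sensible places to investigate its nuclear function.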